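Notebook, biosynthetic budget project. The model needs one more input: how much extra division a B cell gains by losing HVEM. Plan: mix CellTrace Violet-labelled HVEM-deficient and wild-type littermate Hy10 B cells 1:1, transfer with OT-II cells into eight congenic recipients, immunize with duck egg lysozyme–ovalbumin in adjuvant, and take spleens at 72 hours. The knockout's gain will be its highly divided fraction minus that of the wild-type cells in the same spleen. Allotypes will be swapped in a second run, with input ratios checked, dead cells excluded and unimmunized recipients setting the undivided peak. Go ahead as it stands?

The model will treat this number as division added to an otherwise normal B cell, so I need to be sure my subtraction means that. Sharing a spleen equalizes antigen, adjuvant and timing, while the allotype swap and input check cover marker effects and uneven mixing. I see nothing to add there.

Could the dye run out of range? CellTrace Violet usually resolves about six or seven divisions, and with the initial activation lag, 72 hours should leave most cells within that. Preferential death could also shift the highly divided fraction, but this is before germinal centre selection, and I have no particular reason to expect it to dominate. The same profiles will give me generation numbers for the budget.

What bothers me is using the wild-type cells as an untouched baseline. HVEM on a B cell engages BTLA on the helper T cell and restrains the help delivered. Both populations are courting the same OT-II cells, so if help is limiting, knockouts may take contacts their neighbours would otherwise have had. Suppose wild-type cells ordinarily reach forty percent highly divided. A mixed spleen reading sixty against forty gives a twenty-point gap, but so does forty-five against twenty-five, where the true gain is only five. Swapping allotypes would reproduce either outcome faithfully, and unimmunized mice only locate the undivided peak. For demonstrating competitive advantage this would not matter, but my budget would book the neighbours' loss as extra biosynthesis by the knockout.

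I don't know that the wild-type cells will be depressed, but the mechanism makes it too plausible to ignore. I'll go ahead with one addition to each run: a parallel group receiving a 1:1 mixture of two allotype-marked wild-type populations, with identical B cell totals, OT-II numbers and immunization. The model gets the knockout's division minus that baseline, labelled as the gain at fifty percent frequency. If wild-type cells divide equally in both groups, my original within-spleen difference stands.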